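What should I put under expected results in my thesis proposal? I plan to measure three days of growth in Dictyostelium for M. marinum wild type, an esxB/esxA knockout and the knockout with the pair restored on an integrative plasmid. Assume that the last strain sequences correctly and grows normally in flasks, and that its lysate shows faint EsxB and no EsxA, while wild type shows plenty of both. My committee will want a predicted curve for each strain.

Predict strong growth for wild type and poor growth for the knockout, but don't assign your complement the knockout's curve. A strain with exactly that blot pattern can grow roughly like wild type in amoebae. The evidence is too limited to give odds, so present its curve as something to be tested. Propose independent, side-by-side infections of all three, with matched starting loads and extracellular bacteria removed and suppressed, and compare fold increases. Describe protein levels separately. Keep the clone as your growth complement if it repeatedly surpasses the knockout and approaches wild type.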